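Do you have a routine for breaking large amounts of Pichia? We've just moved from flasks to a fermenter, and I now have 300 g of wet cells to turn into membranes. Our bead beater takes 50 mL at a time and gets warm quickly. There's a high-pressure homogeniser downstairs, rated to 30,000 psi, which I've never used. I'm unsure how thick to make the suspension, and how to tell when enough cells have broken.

Use the homogeniser, and get someone to show you priming and cleaning first.

1. Suspend the 300 g to 1 to 1.2 L in cold 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol, 1 mM EDTA and protease inhibitors. Blend and sieve, since clumps block the valve.
2. Run three or four passes at 25,000 to 28,000 psi, chilling to below 10 °C between passes.
3. Check each pass by phase contrast against the starting suspension. Broken cells look like dark ghosts. Stop at about 80% breakage, or when protein in a spun sample plateaus.
4. Spin at 5,000 g for 15 minutes, then spin the supernatant at 100,000 g for an hour to collect membranes.

Try 50 g first, and keep the low-speed pellet in case it needs another pass.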